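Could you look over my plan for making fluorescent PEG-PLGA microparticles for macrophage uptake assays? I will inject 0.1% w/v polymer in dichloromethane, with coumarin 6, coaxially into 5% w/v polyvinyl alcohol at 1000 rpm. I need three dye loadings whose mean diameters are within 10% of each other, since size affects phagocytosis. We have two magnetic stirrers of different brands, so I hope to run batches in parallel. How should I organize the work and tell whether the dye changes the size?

Most people would set both stirrers to 1000 rpm and divide the loadings between them. But changing the stirrer alone can move mean diameter by about a third under your conditions, with little change in shape. You could easily blame the dye, and tight replicates on each unit would give no warning. The shift is known for only one pair of models, so your pair may or may not agree.

1. Choose one physical stirrer for all three loadings and label it. This matters most. Fix the bar, vessel and needle too, since a shorter bar gives larger particles.

2. Make three independent batches of a reference formulation, such as your middle loading, and measure at least 200 particles from each.

3. Compare the three batch means. They should agree well within your 10% limit. Individual particles vary widely even when batches agree, so don't judge by their spread. If the means scatter too much, tighten your technique first.

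4. Make replicate batches of the other loadings on that setup, and judge their differences against the batch scatter.

5. Before using the second stirrer, compare three reference batches from each unit, with identical setting, bar, vessel and needle. Record actual bar speed and bath temperature to see whether either runs slow or warm.

6. If the gap between stirrers and the batch scatter are both well under 10%, treat the pair as interchangeable under these conditions.

7. If the gap exceeds the scatter and you still need both, the first thing to try is making every loading on both and fitting diameter against loading, stirrer and their interaction. That turns three combinations into six, and the particles you give the cells must still match in size.

With only three loadings, parallel working is unlikely to repay those extra batches. Make the whole set on one stirrer.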